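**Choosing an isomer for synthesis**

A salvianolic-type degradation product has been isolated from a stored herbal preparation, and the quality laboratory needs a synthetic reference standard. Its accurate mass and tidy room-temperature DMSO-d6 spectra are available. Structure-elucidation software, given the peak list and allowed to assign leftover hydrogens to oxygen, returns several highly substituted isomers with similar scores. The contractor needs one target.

**Possible cause:** The peak list gives only a minimum C–H count. Selective broadening can hide aromatic and oxymethine signals, so every candidate may be too substituted.

**Action:** Before ordering, spike the NMR sample with a few microlitres of D2O, reacquire and count any newly visible peaks. If gaps persist, run HSQC and HMBC warm, trying 328 K first. Then regenerate the candidates from the revised list.

**Check:** These conditions have had little testing. Commission the synthesis only when the assignments explain every coupling and every atom in the formula.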